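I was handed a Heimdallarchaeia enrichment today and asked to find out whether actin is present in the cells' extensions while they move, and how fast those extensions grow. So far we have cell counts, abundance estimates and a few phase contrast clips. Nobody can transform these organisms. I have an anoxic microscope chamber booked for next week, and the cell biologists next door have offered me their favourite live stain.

Their recommendation comes from eukaryotes, so it tells me little about Asgard actin. My best guide is what labels Lokiarchaeum ossiferum. There the original FastAct works, whereas FastAct_X and SiR-actin give hardly any signal. I will order SPY650-FastAct and check that the name has no X suffix.

That ranking is qualitative and covers one species, so I should try the neighbours' stain alongside it. I will begin at 1:1,000, straight into the culture, and allow three hours or more in an anaerobically sealed chamber. The glass stays bare because poly-L-lysine hinders movement. Then I will excite at 640 nm every 20 seconds and look for the lowest concentration that shows extensions still moving. The bacteria and an unstained sample ought to be dark.

Can I take speeds from those movies too? Only as stained speeds, because FastAct cuts Lokiarchaeum's protrusion growth by something like half, and my cells could respond differently. I will film an unstained portion by phase contrast, report its kymograph slopes as the native rates, and give the ratio of stained to unstained speed separately.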